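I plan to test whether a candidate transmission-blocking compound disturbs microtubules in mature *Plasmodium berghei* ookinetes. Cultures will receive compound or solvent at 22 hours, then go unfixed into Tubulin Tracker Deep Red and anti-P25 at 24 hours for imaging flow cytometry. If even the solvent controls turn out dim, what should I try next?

Your readout requires something added outside a cell to reach a structure inside it. Whenever the route is obstructed, a plentiful target responds as though it were scarce. Biochemists meet this when they add a wall-digesting enzyme to whole bacteria: sheltered wall probably survives, so they do better to break the cells first.

Here the sheltered material is the microtubule array. Although the dye enters 4-hour zygotes, it can fail almost completely in intact 24-hour ookinetes. Healthy cells would then look as empty as damaged ones, and you could miss an active compound.

I would try partial permeabilization next. Expose the cells to 250 µg/mL lysophosphatidylcholine for 2 minutes, wash, and stain at 1:2000 for 45 minutes. Experience differs between labs, so check against an unpermeabilized aliquot that this really brings up peripheral staining. Only some ookinetes are likely to label. Process both groups together, report the labelled fractions, and compare patterns among labelled cells. Before crediting your compound with any loss, confirm it by immunofluorescence on fixed cells.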